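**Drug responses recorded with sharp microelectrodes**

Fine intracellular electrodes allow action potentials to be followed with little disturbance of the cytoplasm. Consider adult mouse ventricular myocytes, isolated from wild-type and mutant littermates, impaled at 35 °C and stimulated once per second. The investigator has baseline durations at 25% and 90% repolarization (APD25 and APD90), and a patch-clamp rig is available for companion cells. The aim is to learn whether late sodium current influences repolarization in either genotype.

The choice of blocker matters most, because it can reverse the direction of the result. Removing an inward current ought to shorten the action potential, yet 30 µM ranolazine lengthens mouse APD90 while inhibiting late sodium current. The near absence of IKr, its usual off-target, offers no protection. Other currents, possibly potassium currents, are presumably affected, but they have not been identified.

The more selective eleclazine, at 10 µM, shortens APD90 even in wild-type myocytes. Basal late current therefore appears to influence normal repolarization, and a response in mutants alone cannot establish an abnormality.

Proceed as follows.

1. Make eleclazine the main test and apply it to both genotypes. If ranolazine is included, predict prolongation and analyze it separately.
2. Establish inhibition in voltage-clamped companion cells. Every ten seconds, depolarize from −120 to −20 mV for one second. Replace bath sodium with N-methyl-D-glucamine and subtract the residual trace. Integrate the difference over 350–800 ms and normalize to capacitance.
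3. Within a single impalement, record the baseline and then the response to the concentration used in voltage clamp.
4. Express each response as 100 × (drug APD90 − baseline APD90)/baseline APD90. Report triangulation, APD90 − APD25, to detect effects restricted to late repolarization.
5. Follow vehicle-treated cells for an equal period, since a deteriorating impalement can imitate a drug effect.

When both compounds suppress late current but have opposite effects on duration, look for extra actions of the one that prolongs. Its failure to shorten is no reason to dismiss late current.

This guidance has a narrow experimental base, drawn from young adult male mice and single concentrations. Obtain effect sizes from preliminary impalements, and check the directions again before changing dose, pacing faster or moving to intact hearts. Human ventricles repolarize through a different mix of currents, so these predictions do not apply to them.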